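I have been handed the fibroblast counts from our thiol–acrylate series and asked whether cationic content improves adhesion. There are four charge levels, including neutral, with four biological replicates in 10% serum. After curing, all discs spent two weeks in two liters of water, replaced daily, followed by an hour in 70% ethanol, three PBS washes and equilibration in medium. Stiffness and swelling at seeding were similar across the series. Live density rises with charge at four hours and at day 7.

Cell counts on a synthetic gel reflect both the network and anything left loose inside it after curing. That matters when discs are seeded after a brief rinse. Residues probably hold back cells on neutral gels while strong charge compensates, making charge look necessary. With discs like that, I would want to compare rinsed gels against gels dialyzed for several days.

These discs, however, spent two weeks in a large volume of water with daily changes, and every formulation received the same ethanol treatment. The finished gels have already been thoroughly extracted, so I have no reason to add a purification experiment. Their mechanics were also measured after the soak, which covers my concern about ester hydrolysis.

I will do the ordinary analysis. I will average fields within each biological replicate, plot density against charge, and run a one-way ANOVA at each time with Dunnett's comparisons against neutral. If the four-hour differences hold up, I will report that charge improves attachment of these fibroblasts to these gels in serum.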